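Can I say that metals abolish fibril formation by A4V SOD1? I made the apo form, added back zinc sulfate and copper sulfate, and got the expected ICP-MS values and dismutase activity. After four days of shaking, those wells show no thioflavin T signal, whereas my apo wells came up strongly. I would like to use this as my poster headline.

Not yet. Copper add-back can permanently oxidize free cysteines while metal content and activity look perfect. Such preparations can stay flat where cell-metalated SOD1 aggregates, although causation is unproven.

Compare free thiols in apo, reloaded and never-stripped protein by maleimide-PEG gel shift. Shake the reloaded sample under conditions that aggregate the never-stripped one, such as pH 3 with 1 M guanidine, 37 °C and a Teflon bead. Then remove its metals and retest. Credit binding only if thiols are retained and aggregation returns. Otherwise, present never-stripped versus apo, with measured metal occupancy.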